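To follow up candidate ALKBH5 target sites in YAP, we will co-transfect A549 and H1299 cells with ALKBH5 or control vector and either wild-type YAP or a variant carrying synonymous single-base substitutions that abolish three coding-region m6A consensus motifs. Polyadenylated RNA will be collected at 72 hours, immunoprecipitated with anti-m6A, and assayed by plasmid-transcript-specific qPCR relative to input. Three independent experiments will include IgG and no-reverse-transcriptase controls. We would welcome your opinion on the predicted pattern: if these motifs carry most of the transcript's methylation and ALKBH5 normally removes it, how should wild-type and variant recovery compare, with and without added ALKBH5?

Wild-type YAP with control vector should give the highest recovery relative to input, and added ALKBH5 should lower it substantially. The variant should already be low with control vector and change little with ALKBH5. The gap between the two transcripts should therefore narrow when ALKBH5 is added, in both A549 and H1299 cells.

Anti-m6A recovery depends on a transcript carrying the modification. Wild type has the three sites, so extra demethylase has methyl groups to remove, although removal will probably be incomplete. The variant cannot be methylated at those motifs and has little signal to lose. It may remain above IgG because of minor sites elsewhere. Input normalisation accounts for differences in expression, plasmid-transcript-specific primers exclude endogenous YAP, and the no-reverse-transcriptase reactions check for plasmid DNA.

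Might the variant fail to respond because the substitutions prevent ALKBH5 from binding? If it kept its methylation and merely escaped the enzyme, its recovery would be as high as wild type or higher, and would stay high with added ALKBH5. Loss of the sites gives low recovery from the outset, so the control-vector comparison already separates these explanations. Once most of the methylation is absent, weaker enzyme binding has little left to affect.

Low baseline recovery of the variant, together with an ALKBH5-dependent fall in wild type, would support these motifs collectively carrying most of the ALKBH5-sensitive m6A on the transcript.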